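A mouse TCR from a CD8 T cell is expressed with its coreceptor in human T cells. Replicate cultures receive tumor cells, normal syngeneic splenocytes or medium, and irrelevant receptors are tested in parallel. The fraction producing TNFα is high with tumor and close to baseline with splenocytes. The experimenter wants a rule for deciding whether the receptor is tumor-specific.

These fractions arise as individual cells cross activation thresholds. Let S be the stimulus, D the threshold for degranulation and C the threshold for cytokine production, with D generally below C.

The tumor result implies S > C. The splenocyte result implies only S < C, leaving open D < S < C, where normal cells are recognized without appreciable TNFα. Testing that interval requires the degranulation marker CD107a.

Because CD107a surfaces transiently, include its antibody throughout a five-hour coculture, adding monensin and brefeldin A after the first hour. For each marker, calculate:

Δ = candidate on splenocytes − max(candidate in medium, irrelevant TCRs on splenocytes).

With σ as that marker's negative-control standard deviation, reproducible Δ > 3σ for either marker indicates self-reactivity. Three is a conventional starting value, and small effects should disappear when class I is blocked. Provisional specificity follows only when controls work and both markers remain negative on fresh and cultured splenocytes.

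This threshold explanation is likely but unproven. Titrate a known peptide with its TCR to check the interval's width.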